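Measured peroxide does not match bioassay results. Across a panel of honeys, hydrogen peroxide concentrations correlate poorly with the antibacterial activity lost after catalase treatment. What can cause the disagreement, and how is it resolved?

The likeliest cause is that a single peroxide reading does not represent what the bacteria experience. Production depends on dilution and time, and broth components consume peroxide. Measure it in the assay broth, at the assay temperature and near each honey's MIC, at about 0, 1, 2, 4, 8 and 24 hours, then compare the area under that curve with the catalase effect.

Next comes interference, since honey phenolics and other reductants can suppress peroxidase-based signals. Spike each honey with known peroxide and include a catalase-treated blank. If recovery is poor, dilute further or use standard additions.

The bioassay may also distort the comparison. Twofold steps are coarse, and sugar or methylglyoxal limits how far the MIC can rise once peroxide is gone. Use closer steps, confirm that catalase removes all the peroxide, and analyse manuka-type honeys separately. In these, catalase may also shorten the growth delay caused by methylglyoxal itself, overstating peroxide activity. Check with sugar syrup containing matched methylglyoxal, with and without catalase, and credit peroxide only where the honey shows greater rescue.

Finally, equal peroxide doses need not be equally lethal, because polyphenols, metals and acidity modify the damage. Test this by titrating peroxide into honeys whose glucose oxidase has been heat-inactivated, remembering that heating can alter other components.

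Start with spike recovery and a time course on three or four outliers. If the mismatch survives these checks, report peroxide concentration and catalase-sensitive activity as separate properties.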